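Does the signal that a blocker removes all belong to its target? In neuronal dendrites, drugs against T-type calcium channels also shrink the voltage spike that opens other calcium channels, so the lost signal probably overstates the T-type share. The safeguard is to measure the local spike under each drug. More generally, shared machinery needs a readout of its own.

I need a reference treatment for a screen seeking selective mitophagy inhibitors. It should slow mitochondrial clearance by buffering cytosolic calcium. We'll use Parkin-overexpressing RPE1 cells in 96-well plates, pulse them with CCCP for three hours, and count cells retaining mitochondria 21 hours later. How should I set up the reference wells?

Clearance, too, is the end product of a specific step and some common machinery, and a drug acting on either gives the same picture. BAPTA-AM is the natural choice of chelator, and general autophagy corresponds to the spike. If that falters, my benchmark for selectivity will really be a broad degradation block, and truly selective hits may look feeble beside it.

The routine 10 µM can suppress autophagic flux in these cells. That 5 µM still inhibits clearance without detectably doing so is an observation, and a thinly supported one. I'll therefore compare 2.5, 5 and 10 µM with vehicle, with and without CCCP. Paired wells will get 200 nM bafilomycin or none for two hours, and the normalised difference in LC3-II will measure flux. My reference will be a dose that slows clearance while leaving that difference near vehicle.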